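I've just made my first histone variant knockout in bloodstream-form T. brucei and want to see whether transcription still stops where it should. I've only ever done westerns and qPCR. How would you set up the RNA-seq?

Use stranded RNA-seq to compare the knockout with its parental line, making both poly(A)-selected and rRNA-depleted libraries. Depletion reveals broad antisense increases across polycistronic units, as with H4.V loss, which poly(A) selection can miss. Poly(A) selection reveals local peaks near termination sites, as with base J loss, which depletion can miss, probably because its antisense background is much higher. I'd prepare the RNA yourself and let a core make the libraries.

1. Grow three separate cultures per line, ideally including a second independent knockout clone. Harvest about 50 million cells each at matched densities below 1 million per ml, since crowding changes expression.

2. Spin, lyse immediately in TRIzol, then DNase treat and column purify. Check by qPCR without reverse transcriptase, because genomic DNA can mimic readthrough.

3. Split each sample and submit about 500 ng to 1 µg per library. Warn the core that trypanosome large subunit rRNA is naturally fragmented, so good RNA has extra peaks and a misleading RIN.

4. Request oligo(dT) selection for one half and depletion with trypanosome-specific probes for the other, as mammalian kits work poorly. RNase H with custom oligos is a good option. Ask for random-primed dUTP libraries and about 30 million read pairs each, at 100 to 150 bases.

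5. Have the reads aligned to your strain's genome from TriTrypDB, and view each strand separately in IGV. Start at convergent strand switch regions, where readthrough appears as antisense signal in the opposing unit.

6. Count each strand along whole chromosomes in 5 kb windows with 1 kb steps, as reads per million mapped reads. Divide knockout by parental within each library type, scoring local peaks separately from increases across whole units. Check that sense coverage stays stable. Check silent VSGs too, using uniquely mapped reads.

Confirm two or three sites by RT-qPCR with strand-specific reverse transcription primers. If your variant is H3.V, a modest effect is plausible because H4.V and base J also contribute to termination. Reducing J with DMOG can expose that redundancy.

If custom depletion isn't available, start with poly(A) libraries and save RNA, since a negative result needs both. Either method measures only RNA that survives, so use a nascent assay such as nuclear run-on to separate readthrough from altered processing or stability, or before concluding that termination is normal.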